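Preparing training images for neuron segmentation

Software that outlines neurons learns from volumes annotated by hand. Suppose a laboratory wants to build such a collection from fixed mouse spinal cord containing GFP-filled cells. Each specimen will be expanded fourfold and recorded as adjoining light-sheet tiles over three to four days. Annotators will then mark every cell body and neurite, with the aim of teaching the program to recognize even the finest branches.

Annotators can label only what they see. When expanded cord is imaged in pure deionized water, GFP fades and later tiles are dimmer, so fine branches risk being taught to the software as background. EDTP (Quadrol) lessens this fading, leaving the signal visibly steady over three to four days. Some bleaching continues, so illumination should stay low, and the expansion factor should be measured with EDTP present. For this training collection, dissolve 10 g of EDTP in 990 g of deionized water, giving 1% (w/w), and use it for both expansion and imaging.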